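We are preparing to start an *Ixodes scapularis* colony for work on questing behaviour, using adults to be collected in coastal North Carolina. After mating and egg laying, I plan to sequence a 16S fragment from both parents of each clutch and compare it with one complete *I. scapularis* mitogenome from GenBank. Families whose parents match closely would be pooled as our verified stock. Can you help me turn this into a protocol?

The main change I would make is to test the reference along with the founders. As written, your protocol shows only that they resemble one record. A seemingly defective mitogenome, JN248424.2, carries the name *I. ricinus* while matching the 16S barcode of *I. acuminatus* base for base. A European lab following your plan with that record could certify the wrong tick at any stringency. That is no evidence against your chosen mitogenome, but it does show that completeness is no guarantee.

First, house the families separately. Take legs for DNA and preserve each parent's body in ethanol.

Second, list the other *Ixodes* you might collect, especially the similar tick long called *I. affinis* there and now named *I. keiransi*. Look for 16S records under all relevant names, including *I. dammini* for *I. scapularis*. A comparison cannot point to a species it leaves out.

Third, obtain several independently identified sequences per species. For any that is poorly covered, you could barcode two to five adults determined by a taxonomist.

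Fourth, align these with the founders, their best GenBank hits and your intended mitogenome, using only the region between your primers. Run a maximum-likelihood analysis with bootstrap replicates.

Fifth, confirm that founders, hits and mitogenome all belong to the group formed by the independently identified *I. scapularis*, and that each local alternative appears in the tree. This is the step on which verification rests.

Sixth, if a reference strays from its named species, I would start by suspending it while it is investigated. Judge the amended set by whether it correctly names known ticks that played no part in building it.

Pool the families whose parents both pass the fifth step. Keep every other family in its own vial under a provisional name until the parents' morphology and COI both support *I. scapularis*.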